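**Predicting what survives**

The GenoLyse kit opens tuberculosis cells with alkali, which also unpairs DNA. Transposase-based sequencing libraries require paired strands, so failure seems certain. After precipitation and bead clean-up, however, the extracts sequence about as well as conventional ones. The mechanism is unknown.

Fluorescent lactate sensors invite a similar mistake, since they seem to need living tissue. Differences between fly genotypes remain readable after brief cold fixation, possibly because sensor conformation is preserved. Each prediction fails by treating general damage as proof that a particular signal is gone.

**Worked case**

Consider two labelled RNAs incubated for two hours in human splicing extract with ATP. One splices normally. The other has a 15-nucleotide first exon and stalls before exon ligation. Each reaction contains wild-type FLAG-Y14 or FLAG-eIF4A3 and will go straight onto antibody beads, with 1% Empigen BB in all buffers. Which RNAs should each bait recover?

The tempting prediction rests on a treatment's reputation: Empigen disrupts protein associations, and Y14 holds RNA through another protein. Yet detection needs only one sturdy structure to remain. The detergent corresponds to the alkali and fixative, and the exon junction complex to the surviving DNA and sensor. Predicting an empty Y14 lane would underestimate recovery and discard a useful assay.

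The comparison supplies only the suspicion. It is a particular property of this complex that eIF4A3, closed around RNA and locked by MAGOH–Y14, resists 1% Empigen without crosslinking. Both baits therefore recover the spliced mRNA. Neither recovers the stalled RNA, whose exon is too short for deposition, because Empigen removes eIF4A3 that is merely associated with the spliceosome.

To display the distinction, process half of each reaction in mild buffer, where eIF4A3 should also recover the stalled RNA. Run about 12% of the input alongside, subtract tag-only background, and compare the halves to measure how much spliced mRNA the detergent costs.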